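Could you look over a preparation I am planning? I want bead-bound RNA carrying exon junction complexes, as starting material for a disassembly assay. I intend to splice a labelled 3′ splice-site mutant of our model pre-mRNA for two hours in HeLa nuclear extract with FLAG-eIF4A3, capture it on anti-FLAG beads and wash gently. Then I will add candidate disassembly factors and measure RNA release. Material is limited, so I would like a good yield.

Your substrate stalls before exon ligation, and that matters with eIF4A3 as bait. In gentle buffer, eIF4A3 captures stalled RNA whether or not it has a deposition site. The better bet is that spliceosomal proteins hold it there, with weak direct contact with RNA as the runner-up. In both cases, some of the release you measured could have nothing to do with taking an EJC apart.

Add 1% Empigen BB for capture and for each wash. The loose association disappears, and the deposited core stays bound without crosslinking. Leave out UV, which makes little difference to recovery and could hinder release. Process tag-only extract and a 15-nucleotide first-exon version alongside, expecting the latter to reach background in Empigen.

The detergent might cost you some real complexes too, so divide a pilot reaction between the two buffers. Load each entire pulldown next to 12% of its own input, and take recovery as (pulldown − tag-only background) ÷ input signal × 0.12. Size your preparation from the Empigen figure, and move the washed beads into assay buffer before adding your factors.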